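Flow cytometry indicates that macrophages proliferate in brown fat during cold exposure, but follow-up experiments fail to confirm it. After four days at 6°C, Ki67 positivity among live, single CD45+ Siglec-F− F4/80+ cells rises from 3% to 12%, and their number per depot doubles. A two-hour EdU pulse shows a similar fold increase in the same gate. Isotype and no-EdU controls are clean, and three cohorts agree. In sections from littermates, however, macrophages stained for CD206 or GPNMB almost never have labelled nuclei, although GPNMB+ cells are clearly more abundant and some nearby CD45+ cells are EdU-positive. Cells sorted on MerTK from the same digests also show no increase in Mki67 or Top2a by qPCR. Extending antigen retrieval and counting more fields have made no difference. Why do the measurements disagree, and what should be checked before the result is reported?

The dividing cells are probably not macrophages. Your gate also admits F4/80+ dendritic cells, especially monocyte-derived ones, which expand in cold brown fat and would largely be missed by MerTK, CD206 and GPNMB. Their staining is real, so controls look clean. Macrophage numbers could meanwhile rise through monocyte recruitment. Monocytes or immature macrophages lacking those markers are the next likeliest source of the signal.

To confirm which cells divide, repeat the EdU pulse with CD64, MerTK, CD11c, MHCII, CD11b, CD209a, CD26, Ly6C and CCR2 added, and backgate the labelled cells. Exclude Ly6C-high CCR2+ MHCII− monocytes and define macrophages as CD64+ MerTK+. Dendritic cells will be CD11c+ MHCII+ among the remainder, with CD11b and CD209a marking the monocyte-derived subset and high CD26 suggesting conventional ones. Count each subset per depot, then sort the labelled subset's live counterpart for Mki67, Zbtb46 and Mafb qPCR.

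Further antigen retrieval won't help, since neighbouring nuclei already label. For now, report both the proliferation and the doubled count as F4/80+ myeloid cells. Claim macrophage division only if labelling still rises with dendritic cells excluded.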